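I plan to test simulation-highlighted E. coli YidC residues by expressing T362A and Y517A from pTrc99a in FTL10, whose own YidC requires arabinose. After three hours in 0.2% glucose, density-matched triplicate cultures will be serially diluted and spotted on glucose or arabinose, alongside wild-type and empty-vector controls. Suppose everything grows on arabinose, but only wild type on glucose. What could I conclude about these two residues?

Your controls make the growth pattern quite informative. Failure of the empty vector on glucose shows that depletion worked, while rescue by wild type shows that the plasmid supplies enough YidC under those conditions. Growth on arabinose shows that the mutant cultures were viable and that neither construct is strongly toxic when chromosomal YidC is present.

The main alternative to consider is that the substitutions destabilise YidC, leaving too little protein. To explain a result resembling empty vector, each would have to push the level below the minimum needed for growth. Expression from a multicopy trc plasmid usually gives some margin, and YidC tolerates many single substitutions, so a modest loss of stability is unlikely to be enough. Severe misfolding or degradation remains possible, but it would still mean that the side chain matters for producing working YidC. It would change the explanation for the requirement, which this assay does not address anyway.

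You could conclude that T362 and Y517 are each important for YidC function in vivo, since replacing either with alanine abolishes complementation under these conditions. That supports the simulation's choice of residues, without establishing its particular interactions or a direct role in substrate insertion. If you also want to describe the mutants as stably expressed but inactive, blot membrane fractions from depleted cells alongside the wild-type and empty-vector controls.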